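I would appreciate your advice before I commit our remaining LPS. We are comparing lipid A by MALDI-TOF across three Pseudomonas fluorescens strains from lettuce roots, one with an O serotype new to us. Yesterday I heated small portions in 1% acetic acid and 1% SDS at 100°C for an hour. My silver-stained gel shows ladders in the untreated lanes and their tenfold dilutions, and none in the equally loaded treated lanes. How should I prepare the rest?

The ladders vanished from every treated lane while remaining visible at a tenth of the load, which indicates at least about 90% cleavage in all three strains. An unfamiliar serotype can come with LPS that resists mild acid, and a surviving ladder would have called for progressively stronger treatment and a second hydrolysis method. Yours cleaves normally. Process the rest exactly as you did yesterday, record those conditions, and compare the spectra. More acid or longer heating would only risk stripping groups from the lipid A.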